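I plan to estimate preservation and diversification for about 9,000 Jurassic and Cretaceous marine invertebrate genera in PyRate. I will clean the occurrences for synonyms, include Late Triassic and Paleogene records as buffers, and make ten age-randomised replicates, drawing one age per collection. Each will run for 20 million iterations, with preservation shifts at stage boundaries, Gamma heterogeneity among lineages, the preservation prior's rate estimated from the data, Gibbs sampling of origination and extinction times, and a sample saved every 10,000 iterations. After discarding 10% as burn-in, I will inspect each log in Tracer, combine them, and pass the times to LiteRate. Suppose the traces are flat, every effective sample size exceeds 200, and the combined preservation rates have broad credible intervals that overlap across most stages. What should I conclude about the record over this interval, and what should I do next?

Broad intervals would be surprising with 9,000 genera. Most stages should hold hundreds or thousands of occurrences, enough to constrain their preservation rates tightly. Even a uniform record should give narrow intervals around similar values, so overlap alone would not show that preservation was constant.

The prior is an unlikely explanation, because that much data should overwhelm it, especially with its rate estimated. Edge effects should fall mainly in the buffers, and 1,800 retained samples per run are enough to describe an interval. Age randomisation could move large, poorly dated collections between stages, but I would expect that to affect particular neighbouring stages more than the whole series.

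The larger risk lies in combining the logs. With roughly 18,000 origination and extinction times coupled to the rates and the Gamma shape, each chain could settle at its own level and still show a flat trace and a good effective sample size. Ten narrow but offset distributions would then pool into a broad one. Every run might even show the same peaks and troughs, hidden by differences in overall scale. I suspect this, but cannot yet separate poor mixing from real sensitivity to ages, because each chain has different input data.

I will conclude nothing yet about the evenness of the record, and hold off on LiteRate. From the existing logs, I will plot stage rates by replicate, both raw and divided by each sample's across-stage mean, to see whether a shared pattern emerges. If the replicates disagree, I will rerun the two most divergent datasets from new starting values with their ages unchanged. If each reproduces its result, the spread probably reflects dating uncertainty and all ten sets of times can go forward. Otherwise, the chains have not converged and the times are not ready to use.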